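When does no signal mean that nothing is there? An antibody stain readily detects the protein LRRK2 in human immune cells, yet normal mouse cells can look just like cells lacking the gene. Mice do make the protein, but probably too little for that stain. Conditions sufficient for one target can leave another at background.

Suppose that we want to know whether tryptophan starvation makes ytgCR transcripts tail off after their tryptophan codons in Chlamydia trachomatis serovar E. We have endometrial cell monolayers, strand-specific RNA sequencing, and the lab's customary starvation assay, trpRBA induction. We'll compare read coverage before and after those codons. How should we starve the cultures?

Any treatment picked with that assay would be calibrated on a different response, and might fall short of the one we want. Think of trpRBA as the human cell and the tailing off, or polarity, as the mouse cell. Even coverage would tempt us to deny a real capacity. Here, however, the shortfall would lie in the stimulus, so deeper sequencing wouldn't help.

In serovar L2, simply omitting tryptophan can raise trpRBA about a hundredfold without polarizing ytgCR, so induction cannot certify a negative. For serovar E, that is grounds for a pilot. Start with 120 µM indolmycin to block tRNA charging, using tryptophan-free medium because tryptophan competes. Include vehicle and replete cultures, and confirm with titrated interferon-gamma. Choose the shortest exposure that lowers a known polarity measure, ytgD:ytgA, against the replete control.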